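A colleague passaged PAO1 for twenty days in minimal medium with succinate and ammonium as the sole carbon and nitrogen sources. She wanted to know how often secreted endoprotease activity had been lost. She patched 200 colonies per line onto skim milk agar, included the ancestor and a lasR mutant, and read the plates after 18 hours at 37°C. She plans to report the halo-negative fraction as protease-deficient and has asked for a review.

Divide the halo-negative colonies by all colonies that grew, line by line, after confirming that the ancestor cleared the milk and the lasR control scored negative. Attach a binomial confidence interval to each fraction.

Halos mislead when they stand for cooperation during growth on protein, where rpoS mutants clear milk yet exploit their neighbours' aminopeptidase. Her cultures lived on succinate and ammonium, so there was no shared protein digestion to exploit. Milk reports the activity she is asking about, and her analysis can go ahead as planned.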